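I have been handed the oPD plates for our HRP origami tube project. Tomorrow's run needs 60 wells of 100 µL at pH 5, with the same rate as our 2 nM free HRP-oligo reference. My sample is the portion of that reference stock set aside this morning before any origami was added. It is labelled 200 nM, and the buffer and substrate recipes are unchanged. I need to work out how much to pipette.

The signal in these plates comes from HRP oxidising oPD, so under fixed conditions the initial slope follows the amount of active enzyme. Does my label track that amount the way the reference does?

I would doubt it for purified, loaded origami, where DNA absorbance includes empty structures and the enzyme sits in a cavity. Tubes can then run about fivefold slower with oPD at pH 5, whereas well-loaded closed cages can run nearly tenfold faster with ABTS at pH 7.5. With such mixed and unexplained behaviour, I would have to measure rate per origami against free conjugate before setting amounts.

But my portion never met any origami. It is the reference material itself, so an ordinary dilution is right.

I need 2 nM × 100 µL × 60 / 1000 = 12 pmol, which is 60 µL of stock. Allowing 10% extra, I will use 66 µL in a final reaction volume of 6.6 mL, run the usual blanks and start the wells with peroxide.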